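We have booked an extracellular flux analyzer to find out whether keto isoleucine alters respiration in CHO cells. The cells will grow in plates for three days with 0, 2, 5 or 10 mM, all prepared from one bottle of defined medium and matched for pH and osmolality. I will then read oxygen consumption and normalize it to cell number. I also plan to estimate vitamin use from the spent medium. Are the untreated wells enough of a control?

They are enough only if riboflavin stays equal across your doses. Keto isoleucine can lower it in freshly made medium, perhaps by more than half at your top dose. Respiration needs cofactors made from riboflavin, so a shortage could imitate a direct dose response. Thiamine is a lesser worry, because it forms adducts without being noticeably depleted.

Before plating, quantify riboflavin in all four finished media by LC-MS with standard addition. Incubate cell-free wells beside the cultures and assay those through day three. Evidence on the size of the loss is sparse, and its biological effect is unknown, so let these readings guide you.

If riboflavin falls by more than assay variability, add wells containing keto isoleucine with the vitamin restored, or untreated wells with equally low riboflavin. Verify those levels by assay. A respiratory change that disappears on restoration points to vitamin supply.

For vitamin use, subtract each spent concentration from that medium's own starting value, then deduct the cell-free loss. Starting from the original bottle would credit the cells with riboflavin they never received.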